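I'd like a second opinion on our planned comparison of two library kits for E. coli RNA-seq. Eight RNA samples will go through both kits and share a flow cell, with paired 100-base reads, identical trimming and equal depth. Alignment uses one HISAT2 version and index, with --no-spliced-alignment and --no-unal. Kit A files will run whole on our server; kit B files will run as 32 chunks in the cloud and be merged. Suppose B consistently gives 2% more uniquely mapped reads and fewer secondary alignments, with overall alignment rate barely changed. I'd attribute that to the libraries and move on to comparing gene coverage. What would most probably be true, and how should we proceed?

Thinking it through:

Using the same RNA, flow cell, trimming, depth and index removes most alternative explanations. Kit is still completely confounded with how the alignment is run, so the issue is whether splitting a file can change HISAT2's answers.

In its default mode it can, because splice sites discovered from earlier reads help align later ones. A whole file accumulates more of these sites than a small chunk, which can shift reads between unique and multiple mapping. Here, however, spliced alignment is disabled, so that route is closed. Pairs should be aligned essentially independently, and random tie breaking changes which equally good location is reported as primary without making a repeated sequence unique. Different hardware is similarly unlikely to produce a consistent 2% shift.

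Merging and counting offer little further explanation. Omitting unaligned reads affects both arms equally, and overall rates remain available from the alignment summaries, summed across chunks. A lost chunk would reduce the totals without selectively turning multimappers into unique reads across eight samples.

The libraries themselves can readily produce this pattern. E. coli has seven nearly identical ribosomal RNA operons, so slightly less residual rRNA would give more unique reads and fewer secondary alignments while barely changing the overall rate. Longer inserts could contribute by anchoring more pairs outside repeats.

The difference is therefore very probably a real property of the libraries, with lower rRNA content the leading candidate if the kits differ in depletion. There is no need to realign on one machine, and the gene coverage comparison can proceed as planned.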